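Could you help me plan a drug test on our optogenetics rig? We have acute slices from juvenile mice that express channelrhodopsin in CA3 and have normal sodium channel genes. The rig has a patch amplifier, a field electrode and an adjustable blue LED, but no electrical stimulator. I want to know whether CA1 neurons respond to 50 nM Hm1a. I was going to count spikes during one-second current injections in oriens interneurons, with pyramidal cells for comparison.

Your LED can provide the more revealing test. Use it to drive Schaffer input until the recorded cell fires on about half the trials, and keep the flash identical when you add Hm1a. A small voltage gain then produces many extra spikes. Long injections may show no rate change, probably because they bypass amplification in the dendrites.

1. Prepare angled parasagittal slices to help retain interneuron connections. Establish current clamp around −60 mV with 50 pA or less, leaving synaptic transmission unblocked.
2. Deliver brief flashes to CA3 axons away from the recorded cell. Confirm that responses have a synaptic delay.
3. Tune the power until ten flashes at 1 Hz reliably yield four to six spikes. Also collect baseline responses to 10 ms somatic pulses at rheobase.
4. Apply Hm1a and repeat with the same power, duration and spot position. Subtract baseline spike probability from the new value. This is your main result.
5. Retune to 50% firing and divide the new measured light power by the original. A value below one indicates increased excitability.
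6. Compare thresholds from the probability-matched trials, using the voltage at 10 mV/ms, and repeat the short rheobase pulses as a check.

Expect your pyramidal cells to fire more reliably along with the interneurons, despite intact inhibition. They are therefore unsuitable as a negative control.

These expectations come from electrical stimulation, so effect sizes with light are uncertain. Channelrhodopsin can desensitize, which makes a stable baseline and vehicle runs on the same schedule essential. Use your field electrode to follow the fiber volley and field EPSP slope, since Hm1a could also affect the incoming axons.

Analyze groups of cells, because ten flashes cannot reliably classify one neuron. Do not extend the findings to fast trains or read them as a measure of NaV1.1 expression.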